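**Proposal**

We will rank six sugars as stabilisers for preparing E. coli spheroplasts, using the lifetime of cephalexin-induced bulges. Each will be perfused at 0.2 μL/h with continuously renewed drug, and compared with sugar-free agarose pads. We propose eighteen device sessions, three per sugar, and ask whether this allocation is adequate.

**Review**

Drug depletion is the obvious concern, but continuous renewal answers it. What affects the schedule is that weakly secured structures face a current, which can displace them and so change what is measured. Layered filter coatings that have never been dried can likewise peel away in water, probably for want of close contact with their backing.

Here bulges can come away from cells, stop growing and persist. This probably contributes to the longer lifetimes under even gentle perfusion. Every sugar could therefore look protective, and replication would only make the bias look convincing.

Please add sugar-free flow sessions to each replicate round, matched for device, rate, drug and medium switch, and use them in place of pads. Budget for two-second imaging and for scoring detachment as a competing outcome. Before ranking, report each condition's detached fraction and its lifetimes with and without detached bulges.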